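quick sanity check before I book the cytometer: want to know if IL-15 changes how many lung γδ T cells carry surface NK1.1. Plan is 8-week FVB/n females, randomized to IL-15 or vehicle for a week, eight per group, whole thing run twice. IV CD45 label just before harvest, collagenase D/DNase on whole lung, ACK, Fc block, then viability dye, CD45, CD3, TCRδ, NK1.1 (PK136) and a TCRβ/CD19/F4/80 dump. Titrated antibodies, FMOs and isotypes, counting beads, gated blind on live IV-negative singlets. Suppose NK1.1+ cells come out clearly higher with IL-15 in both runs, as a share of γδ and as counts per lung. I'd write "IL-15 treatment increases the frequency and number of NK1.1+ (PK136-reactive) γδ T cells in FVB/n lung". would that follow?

My first question is whether PK136 has anything to bind in this strain, since many strains, including BALB/c, lack the epitope. FVB/n is among those that react. The antibody can recognize NKR-P1B as well as NKR-P1C depending on the allele, so I would hesitate over a claim about a particular receptor, but your wording specifies PK136 reactivity and avoids that problem.

Then I walk through the preparation. Digestion can clip surface proteins, but collagenase D is relatively low in stray protease activity, and both groups receive the same treatment. Brief ACK exposure has no obvious way to create NK1.1 staining selectively. The usual Fc block targets CD16 and CD32, so it should reduce unwanted binding without masking NK1.1. IL-15 may enlarge cells and raise their background, but the FMOs, isotypes and viability dye make that an unlikely source of a clear increase. The injected CD45 antibody could compete with the later CD45 stain, although mainly on vascular cells that you exclude anyway.

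IL-15 will also expand NK cells and some αβ T cells, which could contaminate a small gate. Requiring both CD3 and TCRδ on singlets, with TCRβ and macrophages dumped, deals with that reasonably well. The intravenous label keeps a rise in circulating cells from passing as a tissue effect, and bead counts distinguish a real gain from a percentage inflated by loss of other γδ cells. Digestion never recovers everything, but a general difference in yield would not explain frequency and number rising together. The increase could reflect proliferation, recruitment, survival or new expression, and your sentence does not choose among them.

Yes, I think the sentence would follow from a clear rise in both measures in both runs, and I am fairly confident of that. The risk of a staining or recovery artefact producing the whole pattern looks small, and the claim stays within what you measure. I would book the cytometer and go ahead as planned.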